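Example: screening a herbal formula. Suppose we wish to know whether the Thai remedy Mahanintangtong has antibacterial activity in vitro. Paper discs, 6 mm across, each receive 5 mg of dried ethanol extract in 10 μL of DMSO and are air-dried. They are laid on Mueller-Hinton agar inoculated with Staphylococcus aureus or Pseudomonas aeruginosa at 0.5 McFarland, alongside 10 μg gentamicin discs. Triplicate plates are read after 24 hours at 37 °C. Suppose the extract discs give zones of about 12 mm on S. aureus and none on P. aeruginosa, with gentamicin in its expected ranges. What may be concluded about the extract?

Your extract discs differ from the gentamicin discs in carrying DMSO, and air-drying will not remove much of it, since it boils at 189 °C. Could it explain the zones? It would have to remain inhibitory 3 mm beyond the disc edge. In agar 4 mm deep, a 12 mm zone contains roughly 450 μL, so 10 μL averages only about 2%, with less at the margin and further dilution as it diffuses. Inhibition generally needs several times that, and this volume normally gives no zone. P. aeruginosa is also usually at least as sensitive to DMSO as S. aureus, so your pattern argues against the solvent. A DMSO-only disc would document this, but I would expect it to be blank.

Dose and diffusion also differ, and these do not cancel. You are applying 500 times more extract than gentamicin by mass, and its hydrophobic constituents may move poorly through agar. The gentamicin zones therefore confirm that the assay worked, but cannot calibrate potency. Poor diffusion would tend to hide activity, so it does not undermine the positive result.

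You can conclude that the ethanol extract contains diffusible material that inhibits this S. aureus strain in vitro, giving a modest zone at 5 mg per disc, with no detectable activity against P. aeruginosa under these conditions. That pattern is plausible given the latter's outer membrane and efflux pumps. Broth MIC and MBC measurements would establish potency and whether the extract kills.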